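A step chosen to do one thing to a molecule may also do another. Cell lysate used to make a protein can attach phosphates to it as well. In a later degradation assay, this head start helps the protein reach a protected form, so too little appears degradable.

Likewise, heat and base used to link two amino esters can scramble their three-dimensional arrangement, probably by removing and returning protons. Pure ingredients yield a mixture of isomers, all with the same mass.

**Exercise**

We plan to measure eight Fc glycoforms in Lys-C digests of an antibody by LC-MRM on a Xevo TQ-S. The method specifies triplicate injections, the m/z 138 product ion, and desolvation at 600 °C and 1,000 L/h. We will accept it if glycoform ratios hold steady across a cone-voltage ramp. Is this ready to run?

**Solution**

Delicate molecules meet harsh conditions before detection, which invites unplanned products. The source, like the lysate, has a second activity: it removes sugars, probably as droplets form and dry. Sialylated forms will tend to read low and smaller ones high.

Analogy cannot identify the controls responsible. On this instrument they are desolvation temperature, gas flow and, more weakly, capillary voltage, so the ramp could pass a damaging method. First vary those three together around 400 °C, 400 L/h and 3 kV. Inject a pure sialylated glycopeptide, and choose settings that minimize its desialylated share while preserving adequate signal.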